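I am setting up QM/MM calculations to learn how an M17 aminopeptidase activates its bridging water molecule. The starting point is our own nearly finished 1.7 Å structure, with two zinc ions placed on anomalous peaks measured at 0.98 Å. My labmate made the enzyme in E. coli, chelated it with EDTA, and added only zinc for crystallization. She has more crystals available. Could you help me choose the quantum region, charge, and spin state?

Those choices depend on the metal, which is not yet established. Both sites can retain E. coli manganese after EDTA and zinc treatment, and manganese gives convincing density and anomalous peaks at 0.98 Å. Documented examples are few, but the error would invalidate your calculation, since Zn²⁺ is closed-shell and high-spin Mn²⁺ has five unpaired electrons.

Ask your labmate for an X-ray fluorescence spectrum of a back-soaked crystal, where manganese appears at 5.90 keV and zinc at 8.64 keV. She should then record that crystal at 0.98 and 1.305 Å, spanning the zinc edge, with Friedel mates separate. In model-phased anomalous maps cut to the same resolution, zinc keeps roughly 20 percent of its peak at 1.305 Å, whereas manganese reaches roughly 160 percent. Intermediate values may signal a mixture, and fluorescence must exclude iron, cobalt, nickel, and copper.

Have her finish refinement with the identified element. Then include both ions, their ligands, the bridging water, and nearby catalytic groups in your quantum region, and set charge and spin accordingly. Claims about the physiological metal will need independent evidence.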